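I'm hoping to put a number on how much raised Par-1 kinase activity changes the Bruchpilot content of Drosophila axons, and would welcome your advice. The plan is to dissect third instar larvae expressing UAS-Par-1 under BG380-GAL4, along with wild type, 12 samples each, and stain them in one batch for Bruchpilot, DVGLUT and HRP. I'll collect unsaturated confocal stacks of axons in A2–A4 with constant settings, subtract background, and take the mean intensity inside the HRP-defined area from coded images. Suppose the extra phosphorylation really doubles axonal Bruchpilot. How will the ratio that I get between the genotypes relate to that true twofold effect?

The main thing to consider is whether each step treats Bruchpilot equally in the two genotypes. Fixation, detergent and mountant all affect brightness, but in a single batch they should scale both groups alike and cancel in the ratio. Phosphorylation or tighter packing could change antibody binding, although erasing a doubling would require binding per molecule to halve. Nothing here places a Par-1 site in the epitope, and larval nerves are thin and readily stained after permeabilisation, so I would not expect an effect of that size.

The HRP stain also does a second job, because it sets your denominator. It recognises neuronal glycans independently of Bruchpilot, and includes sensory axons as well as the motor axons you are targeting. A similar share of empty area in both groups cancels out. Swelling would matter, since a 10% larger area turns a doubling of content into about 1.8-fold in mean intensity, but it would take a doubling of area to hide the effect. Your existing masks will show whether nerve width changes.

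Finally, fixative fluorescence, nonspecific antibody binding and any bleed-through from HRP or DVGLUT can leave signal inside the nerve that an off-tissue background misses. This deserves some care because wild-type axonal Bruchpilot is faint. A residual equal to 20% of the true wild-type signal gives about 1.8-fold, while one equal to the whole signal gives 1.5-fold. Sequential scanning and a tissue-based background, checked against a sample lacking the Bruchpilot primary, should keep it modest.

I would expect your ratio to be a reasonable estimate of the true effect, near twofold and more likely a little below than above. Unsaturated imaging at constant settings is approximately linear, so the plan is sound. Report the result as relative Bruchpilot immunofluorescence per axonal area, with the mask areas alongside.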